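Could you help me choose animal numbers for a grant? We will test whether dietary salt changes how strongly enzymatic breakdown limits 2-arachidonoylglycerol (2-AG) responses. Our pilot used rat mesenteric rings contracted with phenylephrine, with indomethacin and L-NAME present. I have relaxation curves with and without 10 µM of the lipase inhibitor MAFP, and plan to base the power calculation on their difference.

Your MAFP concentration is roughly 300 times the level above which it may relax these rings unaided. The pilot difference could combine protection of 2-AG with direct loss of tone, and an inflated effect would leave your project underpowered. Repeat the pilot before calculating numbers.

Use 30 nM MAFP for 40 minutes, and add a group given 300 nM JZL184 for the same time, since MAFP inhibits several hydrolases. Both act covalently, allowing inhibition to accumulate at low concentrations.

Begin with contracted rings receiving only inhibitor or vehicle, recorded for as long as a curve takes. Do this on both diets, because evidence for the exact ceiling is thin. If the inhibitor lowers tension, use less. Topping up phenylephrine leaves the drug's action in place.

Next, collect cumulative curves over 1 nM to 10 µM 2-AG. Summarize them by pEC50 if they plateau and by area otherwise. Use the new inhibitor effect to decide what dietary change would matter, and its variation between rats to calculate group sizes.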